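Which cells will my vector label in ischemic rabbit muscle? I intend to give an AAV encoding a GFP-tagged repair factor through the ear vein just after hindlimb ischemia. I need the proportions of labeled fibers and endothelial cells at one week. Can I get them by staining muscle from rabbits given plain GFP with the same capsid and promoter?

You could end up with badly wrong proportions. With intravenous PHP.eB in stroke mice, endothelium represents about half of labeled cells at one week for GFP, but around 1% for NeuroD1-GFP. NeuroD1 might release vector held up in injured endothelium.

To learn whether rabbit muscle has any such gap, give each vector to about three ischemic rabbits at your planned dose, route and time. On day 7, stain matched injured regions for GFP, your factor, endothelium and fibers. Take your planning proportions from the repair-factor group.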